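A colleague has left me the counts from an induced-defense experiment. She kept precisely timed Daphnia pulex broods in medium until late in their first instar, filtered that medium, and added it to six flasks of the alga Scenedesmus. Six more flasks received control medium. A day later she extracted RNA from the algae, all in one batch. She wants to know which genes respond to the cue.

The obvious move is to fit `~ treatment`, with flasks as replicates. Is anything stopping me? If the RNA came from the juvenile Daphnia, I'd check kkv and nvd1 first, because broods of equal age can sit in different molt sub-stages and skew the contrast. But these libraries are algal. The Daphnia only supplied the cue, and algae have no molt cycle. I'll do routine quality checks, run the ordinary count model on all twelve flasks, and report fold changes at a 5% false discovery rate.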